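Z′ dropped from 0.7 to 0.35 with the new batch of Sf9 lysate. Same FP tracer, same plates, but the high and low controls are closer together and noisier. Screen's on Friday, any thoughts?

Most likely the new batch has less active target per microgram, so you get less specific binding against more background. Today, spin an aliquot at 20,000 g for 20 minutes and run a twofold lysate titration with and without excess competitor. Include tracer alone, lysate alone and any old batch you have, and look at total intensity as well as mP.

- If the high control has dropped, suspect poor expression or degradation. Use enough lysate for about 70 to 80% of maximal specific binding, and add fresh protease inhibitors.
- If the low control has risen, suspect nonspecific binding or viscosity. Try 0.01% Tween 20, Benzonase with 2 mM magnesium, and less lysate if the window allows.
- If intensities are erratic or the lysate blank is bright, suspect debris, lipid or residual medium. Spin harder, avoid the floating lipid, and spin the plates to clear bubbles. A desalting column removes fluorescent medium components.

If tracer alone has also changed, make a fresh dilution and check the reader gain.

Once it works, pool and aliquot enough lysate for the whole screen. By Thursday, run a full control plate with your actual DMSO concentration and timing, plus a known inhibitor curve. Go ahead if Z′ is at least 0.5. Otherwise, use the old batch, do a quick affinity enrichment if the target is tagged, or postpone.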